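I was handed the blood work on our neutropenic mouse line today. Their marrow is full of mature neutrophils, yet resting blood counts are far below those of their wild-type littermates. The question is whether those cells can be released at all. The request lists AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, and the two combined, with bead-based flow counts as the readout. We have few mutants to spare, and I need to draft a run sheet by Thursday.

The usual move would be to inject both drugs at once, loosening retention while driving exit, but that can kill mice quickly at these doses. Wild types are vulnerable too, so I could lose the littermates along with the mutants. These amounts have been tolerated when AMD3100 precedes CXCL1 by 20 minutes, so timing goes at the top of my sheet.

How sure am I of the danger? Support is slim, the mechanism is unknown, and other labs' experience varies. It may not apply to our line. Still, waiting is cheap, and I have no basis for trimming the gap or swapping the order.

First I'll agree on humane endpoints with the veterinarian and check the schedule in a few mice, covering both genotypes and using our intended routes. I'll take baseline blood, inject AMD3100, set a 20-minute timer, and only then inject CXCL1 into the tail vein. I'll watch without a break afterward. Any distress means I stop and rethink the dose, route and interval.

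For the main run, control and single-drug mice will get vehicle in the unused slots. My clock starts at the second injection, with small bleeds at one, two and three hours.

Wild types should rise roughly eightfold with either drug and about 10- to 14-fold with the staggered pair. That is roughly additive, so I'll initially dilute combination tubes twice as much and refine this from the pilot. I want to see healthy combination animals with counts above both single-drug groups.

If the mutants retain cells excessively, they might respond poorly to either drug yet climb around 40-fold with the pair. I'll calculate each fold change as the absolute count over the same animal's baseline, and put absolute counts beside it. Otherwise, their tiny starting values could make a modest release look enormous.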